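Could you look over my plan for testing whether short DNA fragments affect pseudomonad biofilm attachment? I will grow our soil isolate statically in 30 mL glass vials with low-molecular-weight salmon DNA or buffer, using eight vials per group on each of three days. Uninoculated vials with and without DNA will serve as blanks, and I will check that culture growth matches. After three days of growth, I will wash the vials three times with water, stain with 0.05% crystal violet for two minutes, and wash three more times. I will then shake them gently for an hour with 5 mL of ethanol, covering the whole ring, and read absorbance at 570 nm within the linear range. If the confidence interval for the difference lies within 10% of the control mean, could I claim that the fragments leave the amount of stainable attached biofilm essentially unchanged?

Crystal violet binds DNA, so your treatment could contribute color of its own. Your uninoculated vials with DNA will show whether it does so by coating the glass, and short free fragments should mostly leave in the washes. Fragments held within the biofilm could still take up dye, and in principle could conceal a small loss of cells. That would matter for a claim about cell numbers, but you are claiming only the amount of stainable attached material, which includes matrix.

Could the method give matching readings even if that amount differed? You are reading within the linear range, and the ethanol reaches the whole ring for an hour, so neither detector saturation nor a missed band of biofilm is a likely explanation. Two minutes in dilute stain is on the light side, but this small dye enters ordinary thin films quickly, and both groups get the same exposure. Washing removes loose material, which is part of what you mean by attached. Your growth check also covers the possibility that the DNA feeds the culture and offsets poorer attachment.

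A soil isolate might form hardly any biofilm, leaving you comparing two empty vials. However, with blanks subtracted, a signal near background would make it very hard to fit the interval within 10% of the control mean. That protects you against a weak signal, but a consistent loss of signal from one group could pass unnoticed. Ethanol reaching the whole ring does not mean that it removes all the dye. Since incorporated DNA could change how firmly the film holds crystal violet, extra stain might stay in the treated vials while the eluates matched closely.

Your design leaves this possibility open without saying how large it is. There is limited experimental evidence that short DNA can leave pseudomonad films holding noticeably more dye after ethanol, though not with every strain, and the cause is uncertain. Drained vials held against white paper may show it at a glance.

I would therefore not make the claim from ethanol alone. Give all the drained vials, even those that look clean, a second one-hour elution in 5 mL of 10% (v/v) acetic acid, and read it at 570 nm with matching blanks. Use dye standards in each solvent to add the two fractions as masses, then apply your 10% criterion to the total. Until that second fraction is measured, an increase in attached material could be sitting unread on the glass.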